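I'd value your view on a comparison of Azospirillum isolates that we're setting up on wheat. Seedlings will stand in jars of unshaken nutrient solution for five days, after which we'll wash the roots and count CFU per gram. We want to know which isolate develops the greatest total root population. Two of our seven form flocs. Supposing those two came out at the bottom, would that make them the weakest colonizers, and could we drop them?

It would mean that they gave the fewest colonies after washing. Aggregating Bacillus thuringiensis derivatives on Arabidopsis in shaken liquid can shed most of their root biofilm during handling. With Azospirillum, wheat and still jars, that is a risk to check before you drop anything.

Run one floc former beside one evenly growing isolate. Image the roots in the jar, lift them, rinse both gently and identically in fresh solution, and image again. Add any fallen flocs to the rinse. Disperse and plate the roots, rinse and jar liquid, using the microscope to confirm that the flocs have broken up.

Shed cells equal rinse CFU minus the jar's CFU per ml times the volume carried over. The share lost is shed cells divided by the sum of root and shed cells.

If the floc former loses far more and adding it back changes the order, try ranking all seven on that sum first. If losses are small or similar and the cells disperse fully, trust the washed counts and drop the bottom two.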